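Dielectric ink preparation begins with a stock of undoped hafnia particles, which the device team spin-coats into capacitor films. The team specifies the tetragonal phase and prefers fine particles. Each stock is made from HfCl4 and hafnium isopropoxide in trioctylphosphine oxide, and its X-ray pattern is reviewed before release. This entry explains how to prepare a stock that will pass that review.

A stock's diffraction pattern reflects its heating history, and reagents warmed together slowly come out monoclinic.

1. Get 10 g of degassed solvent to 390 °C under argon first. Addition at 340 °C also gives tetragonal particles, but slightly larger ones.
2. Tip in the premixed solids, 2 mmol each, in one go while stirring. This bypasses the cooler range where rods probably originate. Use a hood, shield and argon counterflow because hazardous vapors evolve.
3. Hold for about two hours, cool, wash and check the phase. Check again after annealing, since its survival in films is untested.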